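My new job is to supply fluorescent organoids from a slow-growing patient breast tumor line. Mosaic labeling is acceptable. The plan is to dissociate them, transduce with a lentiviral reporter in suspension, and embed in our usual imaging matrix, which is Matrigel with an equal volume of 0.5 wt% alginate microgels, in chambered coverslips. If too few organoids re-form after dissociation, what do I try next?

Why does the plan put delivery before embedding? It assumes that a mixture inherits the impermeability of its ingredients. Yet once materials are diluted, fragmented and combined, their separate properties may say little about what can move through the product.

I'd be carrying over a rule from pure Matrigel, where transduction after setting is close to nil, and propping it up with pore sizes for solid alginate. That would underestimate my yield more than tenfold, and keep me adjusting a dissociation that I could skip.

Our matrix actually lets vector from the medium label around 80–90% of breast cancer organoids, probably because it reaches them better. So I'll embed them intact. I'll mix slurry and Matrigel at 4 °C, seed at a uniform shallow depth, set for 5–10 minutes at 37 °C, and add vector on top. A small pilot will fix dose and exposure, with pure Matrigel, suspension and vector-free controls. If suspension cells light up but the composite stays dark, I'll check dose, depth and the microgel preparation, leaving the alginate content alone.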